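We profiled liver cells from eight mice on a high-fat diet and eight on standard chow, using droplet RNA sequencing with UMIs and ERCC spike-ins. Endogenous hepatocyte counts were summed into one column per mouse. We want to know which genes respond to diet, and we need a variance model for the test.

Start with how a count arises. Mouse j expresses a gene at fraction p_j and contributes N_j endogenous molecules. Sampling gives a count k_j that is approximately Poisson(N_j × p_j).

Mice on the same diet differ, so let p_j have mean p and variance φp². Writing μ_j = N_j × p, the law of total variance gives

Var(k_j) = E[N_j p_j] + Var(N_j p_j) = μ_j + φμ_j².

Fitting this curve causes trouble when it is meant to represent purely technical noise among individual droplets. There, φ can absorb biology, unequal depth or excess spike-in noise, so a Poisson baseline calculated from endogenous totals is preferable. Support for that baseline varies between labs, and it needs checking against a uniform RNA control.

Here, however, each column is a mouse. A diet effect must stand out against differences between animals, so biological variation belongs in φ.

Proceed with the usual negative binomial analysis in edgeR or DESeq2. Normalise library sizes, estimate dispersions from endogenous genes, inspect the dispersion plot, and test diet while controlling the false discovery rate.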